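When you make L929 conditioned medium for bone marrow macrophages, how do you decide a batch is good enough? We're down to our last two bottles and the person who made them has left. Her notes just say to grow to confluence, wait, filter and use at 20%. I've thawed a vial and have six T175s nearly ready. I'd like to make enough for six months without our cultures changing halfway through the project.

A batch is good enough when it matches the old one on the same marrow, so reserve some of those last two bottles as your reference. Make one large pool, test it, and freeze it.

Work out the volume first: at 20%, using 250 ml of complete medium a week takes 1.3 litres over six months, so I'd make 2 litres. Expand your flasks accordingly and freeze some early passage cells. Protocols vary, but a reasonable one is to give each just-confluent T175 about 50 ml of DMEM with 10% FBS (or your usual base medium), collect after seven days, refeed, and collect a week later. Six flasks yield about 600 ml, so 2 litres takes twenty. Spin out debris, pass through a 0.22 µm PES filter, and pool both harvests before aliquoting. Store at minus 80°C and use thawed aliquots within about two weeks at 4°C.

For the test, grow one marrow preparation in 10, 15, 20 and 30% new medium alongside 20% old, in triplicate. At day 7, compare adherent cell yield, morphology and flow staining. I'd accept a yield within about 20% of the reference, with over 90% viability and over 90% CD11b and F4/80 double-positive cells. Yield matters most, because a weak batch can still give pure macrophages. Also run your main assay, including unstimulated cells, and test the L929 culture for mycoplasma. Choose the concentration that matches the old batch and confirm with a second mouse.

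If it needs more than 30%, I'd remake it, or switch to recombinant M-CSF at about 20 ng/ml before the project starts, since the resulting cells differ somewhat. Reserve a single FBS lot for the whole six months too, as a serum change can shift your cultures as much as new conditioned medium.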